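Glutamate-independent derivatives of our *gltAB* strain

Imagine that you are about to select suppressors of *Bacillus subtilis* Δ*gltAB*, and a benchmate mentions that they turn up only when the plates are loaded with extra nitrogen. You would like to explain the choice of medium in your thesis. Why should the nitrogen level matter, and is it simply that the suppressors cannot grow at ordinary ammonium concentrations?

The effect is real, but its cause remains unresolved. Around 10⁷ cells yield nothing on C-Glc with 25 mM ammonium sulphate, while additional ammonium, particularly with urea, yields suppressors. Their aspartase route is inefficient, yet a reconstructed *gltAB ansR citG* strain grows in SM medium with just 15 mM ammonium sulphate. Extra nitrogen could allow the parent a few divisions in which to mutate, or could help newly formed mutants build colonies.

1. Use glucose minimal agar with 134 mM ammonium sulphate and 74 mM urea, because the pair gives the highest recovery.
2. Wash the cells to remove carried-over glutamate, and spread about 10⁷.
3. Incubate for eight days at 37°C and pick throughout, since early and late colonies can differ genetically.
4. If your thesis needs the cause, also plate on standard agar with a growth-limiting trace of glutamate, which lets the parent divide briefly. Restreak colonies on standard agar without it. True suppressors recovered this way point to mutation supply as the limit.
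5. For routine isolation, use the step 1 plates and justify them by their yield.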